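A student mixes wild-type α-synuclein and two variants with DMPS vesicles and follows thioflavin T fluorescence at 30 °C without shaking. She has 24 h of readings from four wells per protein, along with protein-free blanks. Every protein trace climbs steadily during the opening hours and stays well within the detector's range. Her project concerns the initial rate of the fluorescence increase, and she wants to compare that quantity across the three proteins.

Question 1. Most people would begin by fitting a line to the early part of each curve. Is that appropriate here?

Yes. She should subtract the blanks, choose an early window in which the traces are approximately linear, and fit each well separately. She can then report each protein's mean slope and spread, and divide by the wild-type mean for a relative rate.

Question 2. When would a recording this brief be misleading?

It would mislead if she were ranking eventual signals or declaring that a variant never aggregates. With DMPS, a sluggish variant can linger for 200–300 h and then surpass wild type by a factor of fifty. Such questions call for 400–600 h of observation, generous detector headroom and structural sampling along the way.

Question 3. Does she need to extend her experiment?

No. She is measuring initial rates, and all three initial rises are already recorded. Nothing that happens weeks later can alter those slopes. She should finish the ordinary analysis and present the values as initial rates of fluorescence increase.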